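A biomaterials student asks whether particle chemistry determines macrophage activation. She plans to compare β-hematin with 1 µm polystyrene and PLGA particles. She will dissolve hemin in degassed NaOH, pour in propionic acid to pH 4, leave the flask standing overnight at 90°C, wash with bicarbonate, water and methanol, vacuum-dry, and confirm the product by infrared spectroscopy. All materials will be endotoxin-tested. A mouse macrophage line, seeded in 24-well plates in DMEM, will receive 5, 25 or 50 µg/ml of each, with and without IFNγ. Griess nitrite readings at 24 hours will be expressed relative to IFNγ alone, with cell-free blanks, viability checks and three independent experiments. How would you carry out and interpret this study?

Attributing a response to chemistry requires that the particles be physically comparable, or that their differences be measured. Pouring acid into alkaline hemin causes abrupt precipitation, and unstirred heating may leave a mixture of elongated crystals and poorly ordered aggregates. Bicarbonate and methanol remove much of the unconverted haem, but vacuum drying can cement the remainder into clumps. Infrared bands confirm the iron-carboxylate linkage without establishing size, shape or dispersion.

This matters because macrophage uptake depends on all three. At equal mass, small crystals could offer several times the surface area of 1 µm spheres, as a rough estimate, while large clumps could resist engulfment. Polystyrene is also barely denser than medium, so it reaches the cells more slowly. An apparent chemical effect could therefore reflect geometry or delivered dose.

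Could the mismatch be measured and corrected afterwards? Only if nitrite rose in proportion to surface area, which cannot be assumed when uptake and signalling can saturate. Abrupt precipitation creates many nuclei, so this recipe will probably give crystallites far smaller than the beads, even where their clumps measure a micrometre. Any extra stimulation per microgram would then be wrongly credited to chemistry. The size has to be fixed during synthesis.

She should add the acid dropwise over about 20 minutes while stirring, then anneal overnight at a milder 70°C. Each batch should show individual crystals near 1 µm by scanning electron microscopy and sharp powder diffraction peaks, or be remade. The assay can then run as planned, and remaining differences would support a role for chemistry, although shape and settling may still contribute.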